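A rise in electrical resistance across cultured gut cells is easily misread as tighter sealing. Live yeast raise it for several hours, possibly by settling on the layer and obstructing current themselves. The reading can therefore climb while junctions are opening.

A similar error awaits anyone silencing genes in fly neurons. The energy sensor AMPK can respond to a silencing RNA that targets nothing, perhaps because the cell must still process it. Both measurements register an agent's presence along with its specific action.

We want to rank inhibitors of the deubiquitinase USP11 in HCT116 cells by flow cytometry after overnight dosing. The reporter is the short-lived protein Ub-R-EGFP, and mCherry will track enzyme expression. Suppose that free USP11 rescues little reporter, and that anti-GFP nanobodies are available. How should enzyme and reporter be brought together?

Any recruitment scheme puts an object directly on the thing being measured, and occupancy can change a reading without any chemistry. A bound fusion could preserve EGFP much as yeast raise resistance, while an enzyme-free control, like a fly without silencing RNA, would miss part of the background. Effective inhibitors would then rank as weak.

This needs checking for USP11, but it happens with USP7. Held by the high-affinity nanobody vhhGFP4, dead enzyme gives nearly full rescue, exceeding nanobody alone, for reasons still unproven. The yeast problem calls for another readout, but here the tether can be repaired. Fuse vhhGFP4 carrying the weakening mutation R35Q to mCherry and then USP11. Compare active, dead and enzyme-free versions at equal mCherry, and proceed if only the active one is bright. E103Q is the fallback, but do not combine the mutations, which abolishes useful recruitment.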